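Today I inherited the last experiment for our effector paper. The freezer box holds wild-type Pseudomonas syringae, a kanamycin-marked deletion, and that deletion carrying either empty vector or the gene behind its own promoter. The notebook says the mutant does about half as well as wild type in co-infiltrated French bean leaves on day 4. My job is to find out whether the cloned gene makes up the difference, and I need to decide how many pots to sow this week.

The obvious move is to repeat the day 4 harvest with the plasmid strain added, since the defect is visible and there has been little time for plasmid loss. But a negative would settle nothing. Rescue can be absent then, absent or partial at a week, and apparently complete at two weeks. Altered dosage or expression might explain that, though it is untested.

So I need pots for three harvests, spanning rapid growth, the beginning of the plateau and its late, symptomatic stretch. With 5 × 10⁴ CFU/ml I expect days 4, 7 and 14, which I'll check against our wild-type curve. I'm recording the last as primary today. Support for that date is thin, so the series also tests the timing for our gene.

I'll stay with the native promoter, because constitutive ones are unreliable here and strong ones can do harm.

Each of the three deletion strains gets its own 1:1 mixture with wild type. Three mixtures, three harvests and three replicate plants make 27 plants, plus spares, and I'll run the experiment three times. The plain mutant stays in throughout, since late rescue means nothing if its defect has faded. I'll patch recovered colonies to measure plasmid retention.

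For every sample, I'll divide the recovered test/wild-type ratio by the inoculum ratio and analyze the log of this competitive index, with confidence intervals. No significant gain over that day's mutant means no detectable rescue. A gain with the index still under 1 means partial rescue. A gain with the index indistinguishable from 1 fits full rescue, though a wide interval would leave me cautious.

If the last harvest is negative too, I'll compete wild type with and without the construct in leaves and rich broth. A cost in broth points to general burden, and one only in leaves points to something specific to infection. An independent deletion and single-copy chromosomal complementation would come next.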